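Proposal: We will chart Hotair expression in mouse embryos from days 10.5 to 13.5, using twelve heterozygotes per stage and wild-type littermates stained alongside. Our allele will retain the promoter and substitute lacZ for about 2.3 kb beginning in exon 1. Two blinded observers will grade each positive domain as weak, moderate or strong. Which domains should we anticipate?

Review: Background galactosidase activity is the familiar objection, and your littermates cover it. My concern is that the RNA's pattern is expected to outlast removal of nearly all its gene. Exons and introns can contribute to expression, so making a deletion more complete can make its reporter less faithful.

Your design matches the Hotair replacement that causes the vertebral transformation but fails to report, possibly through loss of such internal elements. Anticipate little or no specific staining. Tail bud and genital tubercle signal comes from the shorter allele starting in exon 2. With no zero on their scale, your observers may record haze as weak expression.

Add "no specific staining" to the sheet, and postpone the series until about five day 12.5 heterozygotes have been stained for up to 24 hours beside a proven lacZ line and compared with wild-type in situ hybridization. Better still, since the allele is unbuilt, begin the replacement in exon 2, and make the larger deletion only if you also need a surer null.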